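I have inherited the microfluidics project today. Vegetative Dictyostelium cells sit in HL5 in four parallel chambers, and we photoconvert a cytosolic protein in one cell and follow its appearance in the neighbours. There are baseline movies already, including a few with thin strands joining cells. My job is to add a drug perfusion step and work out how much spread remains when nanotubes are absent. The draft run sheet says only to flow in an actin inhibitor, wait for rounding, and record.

Rounding will not tell me that the tubes are gone. These amoebae can lose F-actin and gain connections, perhaps supported by microtubules. With 10 µM latrunculin B I should expect around 25 times as many, and 5 µM latrunculin A allows them too. My blocking reservoir therefore needs 50 µM cytochalasin D.

I also need to demonstrate the block, which is hard when baseline tubes are so rare. I will give one chamber vehicle, one cytochalasin D, one 10 µM latrunculin B, and one both drugs. The last pair will show whether cytochalasin suppresses tubes that would otherwise be easy to find. Using 20 mM cytochalasin and 10 mM latrunculin stocks, I will adjust all reservoirs to 0.35% DMSO.

Exposure will last 20–60 minutes at 22 °C and continue through recording. I must not switch to plain medium, since the latrunculin response mostly fades within half an hour.

Before photoconverting, I will take live stacks in 0.2–0.5 µm steps at ten or more positions per chamber, repeating this over three independent runs. Fixing the chip would damage the strands. I will use brightfield to score thin links that are at least partly clear of the floor, then express both tubes and connected cells per 100 cells.

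I want about 1,000 cells per treatment. If I find no tubes, 300/N puts the approximate 95% ceiling at 0.3 per 100 cells, assuming independence.

Once latrunculin alone gives abundant tubes and both cytochalasin chambers are essentially clear, I can calculate vehicle spread minus cytochalasin spread. That is cytochalasin-sensitive transfer, which may include effects on motility and engulfment. The evidence is slim and does not establish that cargo movement falls, so I will also look for converted protein passing along a strand.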